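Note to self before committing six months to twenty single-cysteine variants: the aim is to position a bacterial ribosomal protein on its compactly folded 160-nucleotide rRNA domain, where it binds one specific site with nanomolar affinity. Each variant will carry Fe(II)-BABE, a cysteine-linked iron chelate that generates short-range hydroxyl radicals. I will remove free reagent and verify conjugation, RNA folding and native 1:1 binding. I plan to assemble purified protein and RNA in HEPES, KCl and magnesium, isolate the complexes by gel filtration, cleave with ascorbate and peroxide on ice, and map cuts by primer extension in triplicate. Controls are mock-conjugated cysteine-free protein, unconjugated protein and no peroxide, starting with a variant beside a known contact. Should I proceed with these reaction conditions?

Tethered iron probing depends on radicals being generated at one known position and reaching nearby backbone before they are quenched. It was worked out largely on ribosomal proteins bound to folded rRNA, so your system is close to its home ground, but a few things could break that logic.

Scavenging is the first candidate. Glycerol or thiols carried over from protein storage could suppress cleavage, but gel filtration will exchange them away. HEPES itself reacts with hydroxyl radicals, which sounds more troubling. At ordinary concentrations of tens of millimolar, though, a radical still travels a few nanometres, and the cuts you want lie within roughly that distance of the iron. I also know HEPES to be a customary buffer for this chemistry, so replacing it would gain little.

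Next, the cuts might come from iron in the wrong place. Free reagent is being removed, and the mock-conjugated cysteine-free protein will reveal carryover or attachment elsewhere. Protein bound at secondary sites would give misleading positions, but you have one specific site, verified 1:1 binding and isolated complexes. Nanomolar affinity should keep them largely assembled at usual probing concentrations during a brief reaction on ice.

The RNA could also move enough for a probe to cut regions that are only occasionally nearby. That would be a real concern for a floppy transcript, but this domain is compact, magnesium is present, and you are checking folding. Existing nicks and structure-induced reverse transcriptase stops will appear in the unconjugated and no-peroxide lanes. Primer extension cannot read beneath its own primer, but losing that short stretch is unlikely to prevent positioning from twenty probe sites.

Finally, a silent variant could mean either distance from the RNA or failed chemistry. Verifying conjugation and beginning beside a known contact addresses that ambiguity before most of the six months is spent.

None of these objections survives as a reason to alter the design, and I am fairly confident that it will give usable proximity constraints. Proceed with the conditions as written.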